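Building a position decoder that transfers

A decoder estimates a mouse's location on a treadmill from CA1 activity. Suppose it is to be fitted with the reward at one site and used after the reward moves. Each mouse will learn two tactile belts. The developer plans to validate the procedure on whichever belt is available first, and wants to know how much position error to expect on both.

Transfer depends on fields staying put, since fields that follow the reward pull the decoded position along with them. On at least one tactile treadmill run in darkness, the two kinds are about equally common on the first belt. On the second, stationary fields become rare, and equal training does not restore them. Validation on the first belt could therefore flatter the decoder. Other laboratories see weaker changes or different starting proportions, so measure the mixture locally.

1. Log which belt each mouse learns first, and alternate this between mice.
2. Give each belt similar fixed-reward training, about 700 laps.
3. On a 180 cm belt, record 100 laps, move the reward 90 cm, and record 100 more.
4. For each mouse and belt, count fields shifting 0–15 cm (stationary), 16–74 cm (intermediate) and 75–90 cm (reward-following), and note cells missing a field in either block.
5. Fit the decoder before the move and test it afterwards, separately for first and second belts.

If the second belt leans toward the reward, quote its error separately and use the decoder there only if that error is acceptable.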